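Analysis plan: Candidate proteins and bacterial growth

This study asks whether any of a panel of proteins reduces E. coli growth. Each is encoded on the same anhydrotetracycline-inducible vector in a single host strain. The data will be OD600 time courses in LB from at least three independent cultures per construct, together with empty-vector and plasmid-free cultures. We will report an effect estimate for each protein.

**Eligible runs.** We will analyze only cultures grown uninduced to OD600 0.5 and then split between 0.2 µg/mL inducer and solvent. Exposure from inoculation can inhibit vector-bearing cells without any insert. That would inflate induced-versus-uninduced differences and could shrink construct-versus-vector differences, so subtracting the control cannot replace proper timing.

**Validity check.** Because support for this density comes from few conditions, we will require the treated and untreated empty-vector curves to overlap. Normal plasmid-free growth will not suffice, as the artifact depends on the vector. Failure will prompt a repeat with lower or later dosing, with expression reconfirmed.

**Outcome.** For each half, D will be log2(OD two hours after induction / OD at induction). Each culture will contribute one ΔD, defined as induced D minus uninduced D. We will report mean construct ΔD minus mean empty-vector ΔD, with a confidence interval. Negative values will indicate inhibition.

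**Interpretation.** We will examine cells for filamentation and retest inhibitory bulky fusions with small tags. Null results will not exclude weak or delayed effects.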